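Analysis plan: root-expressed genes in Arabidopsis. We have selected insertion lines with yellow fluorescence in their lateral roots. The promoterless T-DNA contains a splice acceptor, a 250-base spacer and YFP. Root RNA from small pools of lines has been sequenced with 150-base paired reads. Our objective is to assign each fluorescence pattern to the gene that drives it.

We will retrieve reads using the beginning of the YFP coding sequence, searching both strands with a string absent from the genome and requiring a YFP mate. A query beside the designed acceptor would miss transcripts spliced to a cryptic site near YFP, which lose the spacer yet can still produce fluorescence. Working upstream, we will place each junction where agreement with the T-DNA ends, then map only the plant portion. Accepted junctions must follow an AG in the construct and match a plant splice donor. These reads will establish which acceptor our lines use.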